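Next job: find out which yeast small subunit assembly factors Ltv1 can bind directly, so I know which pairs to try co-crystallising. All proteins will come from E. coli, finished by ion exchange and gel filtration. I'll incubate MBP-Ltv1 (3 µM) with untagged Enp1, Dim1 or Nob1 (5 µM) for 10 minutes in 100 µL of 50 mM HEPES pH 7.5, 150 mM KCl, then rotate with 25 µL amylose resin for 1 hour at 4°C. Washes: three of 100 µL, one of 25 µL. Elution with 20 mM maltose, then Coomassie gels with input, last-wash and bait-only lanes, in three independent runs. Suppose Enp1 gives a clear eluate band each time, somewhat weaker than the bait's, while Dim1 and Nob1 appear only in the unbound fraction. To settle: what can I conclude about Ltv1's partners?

My first question is whether Enp1 could be sticking to MBP or the resin, since a bait-only lane doesn't test that. MBP-Ltv1 is roughly 95 kDa and Enp1 about 55 kDa, so a somewhat weaker band suggests a substantial fraction of one Enp1 per bait. Background would have to retain perhaps 100 pmol or more of the 500 supplied. That is unlikely for a soluble, gel-filtered protein on MBP and amylose, especially when Dim1 and Nob1 leave no trace. An MBP-only lane would be cheap confirmation.

The washes are small, but with roughly 20 µL retained each time, they dilute free prey a few hundredfold. Carryover cannot explain a strong band, and the last-wash lane checks this. Washing could, however, remove a rapidly dissociating partner, which limits what the negatives mean.

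I would conclude that Ltv1 binds Enp1 directly, as these well-purified proteins leave little room for a bridging component. Dim1 and Nob1 show no stable binary interaction under these conditions, although weak contacts, or ones requiring the pre-ribosome, remain possible. I would take Ltv1 and Enp1 forward, checking co-elution on gel filtration and trimming flexible regions by limited proteolysis before crystallisation.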